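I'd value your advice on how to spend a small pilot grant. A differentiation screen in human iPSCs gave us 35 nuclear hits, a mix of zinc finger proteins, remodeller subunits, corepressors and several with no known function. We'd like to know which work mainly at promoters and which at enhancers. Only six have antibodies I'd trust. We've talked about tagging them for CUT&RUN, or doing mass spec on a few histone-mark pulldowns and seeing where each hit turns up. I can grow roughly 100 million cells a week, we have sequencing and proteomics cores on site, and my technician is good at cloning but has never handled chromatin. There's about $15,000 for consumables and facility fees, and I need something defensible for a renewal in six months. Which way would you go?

I'd tag them for CUT&RUN. It maps binding directly and suits your technician's cloning, whereas histone pulldowns can miss scarce factors and H3K4me1 also flanks promoters.

1. Spend two months and about $3,000 learning on your six antibodies with a kit, using 500,000 cells per reaction and including IgG, H3K4me3, H3K4me1 and H3K27ac.
2. Meanwhile, allow $3,000 to tag ten priority hits in inducible piggyBac, at near-endogenous expression. Include one of the six to validate tagging.
3. Map duplicates and an untagged control by month five for about $7,000, reserving $2,000 for repeats. Confirm prices with your core.

Try light crosslinking for remodellers and corepressors that fail, and check ENCODE before choosing targets. A dozen convincing maps would support the renewal well.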